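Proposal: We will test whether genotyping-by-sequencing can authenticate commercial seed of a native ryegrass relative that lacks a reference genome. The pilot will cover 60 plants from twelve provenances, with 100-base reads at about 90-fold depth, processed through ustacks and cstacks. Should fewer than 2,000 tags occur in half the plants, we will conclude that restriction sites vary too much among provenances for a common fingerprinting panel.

Review: This criterion treats the overlap reported by a merging program as a property of the plants. Reported overlap is only what the samples share minus what the program fails to unite, and the output doesn't distinguish the two.

The program here, cstacks, can discard most shared tags without complaint. Deep libraries seem particularly vulnerable, perhaps because their accumulated errors mimic repetitive DNA. Your generous coverage could therefore push the count down and lead you to abandon a workable assay. The evidence is limited to a few plant datasets and older releases, but a low count alone would not support your conclusion.

Please add a second merge. Pool all per-plant consensus sequences, uniquely labelled by sample, into an artificial FASTQ file with constant high qualities, and run ustacks with `-m 1 -M 2 -N 4`. Retain tags found in at least 30 plants, checking that they include nearly all the shared tags from cstacks. Before aligning reads, use blastn to keep one tag per group at 98% identity or above, since alleles left as separate references conceal the SNPs needed for fingerprinting. Apply your 2,000-tag criterion to that set.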